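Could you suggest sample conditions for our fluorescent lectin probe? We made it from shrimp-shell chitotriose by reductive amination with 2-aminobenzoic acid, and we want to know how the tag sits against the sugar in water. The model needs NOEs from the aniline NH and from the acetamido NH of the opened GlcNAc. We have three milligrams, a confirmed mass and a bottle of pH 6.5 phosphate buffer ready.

Before committing to that buffer, take 1D spectra in 95% H2O and 5% D2O from pH 6 to 10 at your NOESY temperature, sampling closely beyond 8.5. Generic exchange rates would stop you near 8, but protonation probably still broadens the aniline NH there, while the amide can survive above 9. Make 9.4 your leading candidate, although it comes from one hyaluronan derivative and yours may differ. Acquire wherever the weaker NH looks best. Finally, compare proton and carbon shifts with those at pH 6, since substantial changes could restrict your model to alkaline solution.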